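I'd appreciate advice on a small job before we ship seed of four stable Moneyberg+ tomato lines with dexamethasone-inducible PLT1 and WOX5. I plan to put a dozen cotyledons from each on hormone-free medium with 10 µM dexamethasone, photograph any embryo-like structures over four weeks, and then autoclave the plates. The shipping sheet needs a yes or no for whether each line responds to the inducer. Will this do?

Yes, it will. Dexamethasone throughout the medium becomes a problem when someone needs plants from stable tomato lines, because the globular structures it produces stall before the cotyledonary stage. That job calls for local delivery in alginate beads. Your cultures end with a photograph and a yes or no, so nothing has to mature, and an explant covered in globular structures is an easy response to see.

Divide each line's cotyledons between your dexamethasone medium and otherwise identical medium containing only the solvent. Match the explants for age, keep the plates together, and photograph both sets on the same days. Enter yes when globular structures develop with dexamethasone and are absent from the controls. If a line shows nothing, check the inducer stock and transgene induction before entering no.

Don't mark a line down because its structures stay globular, as that is expected on these plates. Describe the result on the sheet as a response to dexamethasone, which is what you will have tested. Go ahead and pour the 10 µM medium.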